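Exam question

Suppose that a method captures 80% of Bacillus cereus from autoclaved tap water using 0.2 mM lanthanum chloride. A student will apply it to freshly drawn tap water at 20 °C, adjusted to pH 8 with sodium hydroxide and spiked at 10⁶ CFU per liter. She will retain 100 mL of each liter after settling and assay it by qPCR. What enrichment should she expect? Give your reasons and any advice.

Model answer

The 80% figure belongs to a heat-treated substitute for the intended sample. Sterilizing a material may change more than its living contents, and a recovery measured afterwards need not hold for the original.

Keeping 80% of the cells in 10% of the volume would give eightfold enrichment. However, lanthanum alone is known to be capable of failing completely in non-autoclaved tap water, leaving the retained portion no richer than the starting sample. If she then corrected for 80% capture, she would underestimate the cells about eightfold or more. The likely cause, still unproven, is low alkalinity. Her pH adjustment offers no protection, since values from 7 to 9 do not restore capture.

She should first dissolve sodium bicarbonate to 20 mM, or 1.68 g per liter, and only then add the lanthanum. On limited evidence, B. cereus capture then reaches about 85% or more, giving roughly ninefold enrichment, although some other species remain below half. She should verify this in fresh water by dividing the target DNA in the floc phase by the total in both phases, treating about 10% as failure and over 60% as satisfactory.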